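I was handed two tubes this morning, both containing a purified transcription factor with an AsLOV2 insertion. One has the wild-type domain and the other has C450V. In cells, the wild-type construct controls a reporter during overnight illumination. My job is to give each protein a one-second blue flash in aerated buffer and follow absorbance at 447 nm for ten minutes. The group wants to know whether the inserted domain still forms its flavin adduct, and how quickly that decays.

Is C450V an adequate negative control? I would doubt it in the cell experiment. When output accumulates over hours of light, cysteine mutants can still switch tenfold or more, possibly through flavin photoreduction. There I would start with Q513L and verify it in light and darkness, since labs' findings are mixed.

But I am measuring the adduct itself, after one flash, in purified protein. No reporter is accumulating, and a protein without Cys450 cannot form that bond. C450V removes exactly what I want removed. Q513L keeps the cysteine, so it would be the wrong negative control for this question.

I will go ahead with these two tubes. I will blank against buffer, record dark spectra to confirm that both proteins hold flavin, and flash them identically. Wild type should lose absorbance at 447 nm and recover, while C450V should stay essentially flat, which I can check directly. Then I will fit the wild-type recovery to A(t) = A(dark) − ΔA × exp(−t/τ) and report τ with the temperature.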